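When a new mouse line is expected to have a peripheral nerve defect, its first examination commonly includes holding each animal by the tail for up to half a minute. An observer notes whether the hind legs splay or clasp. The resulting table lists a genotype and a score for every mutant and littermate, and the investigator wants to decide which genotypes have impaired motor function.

Consider how each score arises. A hanging mouse has some angle between its hindlimbs at every moment. In most wild types, that angle remains wide for six minutes. In severe disease, it is small from the outset. In mild disease, it can start wide, remain so for a minute or two, and shrink gradually. A brief score samples only the beginning, where the mild and healthy curves overlap. Testing more animals at that moment does little to help.

It follows that duration matters most. Obtain ethical approval and film each mouse for six minutes, suspended from a fixed support with its abdomen in view. Take it down if it becomes distressed. The time must be continuous, because closure might reflect fatigue, although this is untested, and pauses might reset it.

Because the change is gradual, categories can hide it, so measure the angle itself. Choose landmarks and frames in advance and conceal genotypes. One workable but unvalidated scheme joins the tail base to both heels at ten-second intervals, omitting moments of climbing or twisting.

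Because the curves separate with time, average the angles at 1–2 minutes and again at 4–5 minutes. Compare genotypes in each period, with the second as the primary outcome. Then calculate change = late angle − early angle, which is negative when the legs close. Frames from one animal are related, so the sample size is the number of mice.

No universal cutoff exists, so wild-type littermates must define normal spread and the variance for planning. If they fail to stay open, investigate the apparatus and genetic background. The periods derive from just one model at one age, so graph each minute in a new line.

Immediate closure points to severe impairment and needs no prolonged test. Delayed closure points to mild impairment. Neither is specific to nerves, so add rotarod and conduction measurements. State the duration with any negative finding, since even six normal minutes cannot exclude neuropathy or later onset.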